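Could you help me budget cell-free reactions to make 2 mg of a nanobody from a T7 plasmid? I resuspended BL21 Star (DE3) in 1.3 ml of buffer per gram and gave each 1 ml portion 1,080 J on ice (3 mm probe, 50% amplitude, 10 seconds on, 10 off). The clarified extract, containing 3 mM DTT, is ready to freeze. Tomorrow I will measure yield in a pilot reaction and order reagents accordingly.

BL21 Star extract usually goes straight into the freezer, but that practice suits about 540 J/ml. Your dose was double that, which lowers activity and could inflate your order.

Give half the extract a run-off incubation at 37°C for one hour, spin at 12,000 × g for 10 minutes at 4°C, and flash-freeze the supernatant. Freeze the other half directly. Expect some recovery, although its size is poorly established. Measure soluble nanobody from both halves in triplicate, then divide 2 mg by the better yield per reaction, allowing extra for purification losses.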